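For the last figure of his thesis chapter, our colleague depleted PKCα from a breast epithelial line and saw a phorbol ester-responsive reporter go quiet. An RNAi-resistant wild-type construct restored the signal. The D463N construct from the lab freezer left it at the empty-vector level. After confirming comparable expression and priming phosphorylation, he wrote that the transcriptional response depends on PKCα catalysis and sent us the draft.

Add a second inactive mutant, D463H, and compare it with D463N, wild type and empty vector. This could reverse the chapter's conclusion. Both mutants are primed and inactive, yet D463N binds ATP over 1,000-fold more weakly than wild type and behaves differently in cells. D463H loses about 100-fold and resembles or outdoes wild type. His blots cannot detect that distinction. An ATP-binding lysine mutant would be a poor substitute because it can also impair priming.

Next, he should measure ATP and ADP affinities. For microscale thermophoresis, he needs 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold nucleotide dilutions from millimolar concentrations. A curve that does not saturate gives only a lower bound on Kd. A single-concentration thermal shift will not do, since nucleotides stabilize both mutants.

He can then estimate occupancy as [ATP]/([ATP] + Kd), ignoring ADP competition. Assuming 2 mM ATP and a wild-type Kd of 5 µM, a 100-fold loss leaves 80% occupied, and a 1,000-fold loss leaves 29%. This is a plausible but unproven reason for the alleles' differences.

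The cellular evidence rests mainly on overexpression in one glioma line, where lower D463N abundance clouds the transcriptional comparison, and results elsewhere are mixed. He should therefore check his own cells, following dephosphorylation, degradation and partitioning in 1% Triton X-100 after 0, 4 and 24 hours of 500 nM PMA. The mutant that tracks wild type counts most.

Finally, he should rerun the reporter with every construct at matched protein levels. Rescue by either mutant means catalysis is dispensable in this setting. Because D463H is a gain-of-function allele that might bypass a normal requirement, he should look for signals above wild type at endogenous expression. If both fail despite near-normal regulation of one, his claim strengthens and merits corroboration by acute inhibition, although ATP-competitive compounds also shift conformation.

Until then, the draft should say that D463N failed to rescue, through either lost catalysis or altered conformation.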